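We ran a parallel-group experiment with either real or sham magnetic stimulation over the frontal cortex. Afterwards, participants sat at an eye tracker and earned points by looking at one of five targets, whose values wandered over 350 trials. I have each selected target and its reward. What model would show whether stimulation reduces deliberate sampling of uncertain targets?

Model the whole history of selections. People revisit targets from several trials back, which a last-target bonus leaves looking like dislike of uncertainty. If stimulation loosens that habit, reduced exploration could go unseen.

Starting from zero, update every target after each trial: H_i ← H_i + α(1[i selected] − H_i). Fit a softmax over β(μ_i + φU_i + ρH_i), with Kalman means μ. For U, count distinct other targets selected since i, and cross-validate against Kalman uncertainty. Estimate group differences hierarchically in habit strength ρ and update rate α, as well as β and φ. The φ difference answers your question.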